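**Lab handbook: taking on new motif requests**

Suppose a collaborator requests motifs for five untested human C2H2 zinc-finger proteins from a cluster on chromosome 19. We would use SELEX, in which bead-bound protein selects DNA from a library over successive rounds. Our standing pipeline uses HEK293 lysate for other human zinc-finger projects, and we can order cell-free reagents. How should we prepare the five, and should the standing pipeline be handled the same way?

1. **Start the five in wheat germ extract.** In bead SELEX, about half of human C2H2 arrays made this way give motifs. Fewer than a fifth do from HEK293 lysate or E. coli-based translation, so real binders get missed.
2. **Express N-terminal eGFP fusions for anti-GFP capture.** Allow 5 µL of TNT SP6 high-yield wheat germ reaction per selection per cycle, so that every round has protein.
3. **Judge by reproducible motifs, preferably confirmed independently.** Fluorescence and blots often look equally good in failed samples.
4. **Retry failures in lysate.** Report a second blank as unresolved, because real binders also fail.
5. **Compare sources before altering the standing pipeline.** Attributing the gap to expression is an inference, since constructs, beads and washes could also produce it. Run about twelve known-motif C2H2 proteins from both sources on one plate, in duplicate, with identical fusions, beads and washes and an eGFP-only control.
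6. **Switch only if wheat germ recovers clearly more expected motifs.** Keep preparations with confirmed motifs either way, since working sources agree closely.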